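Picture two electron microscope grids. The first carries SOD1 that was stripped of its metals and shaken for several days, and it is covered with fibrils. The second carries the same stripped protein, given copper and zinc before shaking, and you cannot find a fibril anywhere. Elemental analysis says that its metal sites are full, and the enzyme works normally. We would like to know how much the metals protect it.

Metal and activity measurements tell you nothing about the state of free cysteines. Copper can oxidize them permanently during loading, and the resulting enzyme may form no fibrils even where SOD1 metalated in cells does. That connection is correlational, but it means your empty grid has two possible explanations.

So keep some protein that was never stripped, measure its metals, and count thiols in all three preparations. Give 0.5 mg/ml protein three hours with 3 mM fresh 5 kDa maleimide-PEG in 1% SDS at pH 7 and 37 °C. Each tag slows the chain on an SDS gel. If loading has cost you tags, look for an extra 32 or 48 Da by mass spectrometry, and try labeling again after reducing and desalting.

Then prepare grids under conditions where unstripped protein aggregates, such as pH 3 with 1 M guanidine, shaken with a Teflon bead at 37 °C. Include a reloaded sample stripped once more. Did the thiols survive, and did fibrils return? If both happened, credit the metals. Otherwise, compare unstripped with apo-protein and state the occupancy.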